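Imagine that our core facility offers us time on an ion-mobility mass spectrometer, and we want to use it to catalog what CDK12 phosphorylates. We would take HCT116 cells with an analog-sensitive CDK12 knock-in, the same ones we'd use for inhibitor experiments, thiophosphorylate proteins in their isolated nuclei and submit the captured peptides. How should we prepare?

Start with the cells, because any instrument can only find what got labeled. You can inhibit this knock-in perfectly well, yet its nuclei label so poorly that you miss the textbook substrate, the tail of RNA polymerase II. Express more analog-sensitive CDK12, with a Flag tag, in that same line. Now the tail shows up, and your list grows roughly fourfold. Blot for the increase, then pull down Flag and look for cyclin K. Extra enzyme can hit false targets, so finish by inhibiting cells with ordinary kinase levels, and pursue the sites whose phosphorylation drops.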